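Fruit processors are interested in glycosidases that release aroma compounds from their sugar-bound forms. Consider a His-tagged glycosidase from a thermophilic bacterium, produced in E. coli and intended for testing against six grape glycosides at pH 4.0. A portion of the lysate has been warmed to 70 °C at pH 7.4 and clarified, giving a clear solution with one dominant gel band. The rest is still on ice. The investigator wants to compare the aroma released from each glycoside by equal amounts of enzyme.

A gel band or protein concentration describes solubility only in the buffer from which the sample was taken. Enzyme that remains dissolved after heating at pH 7.4 may largely precipitate in acid, so that a suitable glycoside appears resistant. Evidence for this is limited to one archaeal reductase, and a pilot should decide the matter for the glycosidase.

Hold some heated material at pH 4.0, at the working concentration and temperature, for the full assay time. Centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm cleavage of a known substrate. If the enzyme stays soluble and active, heat enrichment is reasonable.

If it precipitates, bind the clarified, unheated lysate to nickel or cobalt resin and wash at neutral pH. Elute at pH 7.4 with about 240 mM imidazole, then desalt into dilute neutral buffer. Introduce the acid only when assembling reactions, and measure the final pH because the enzyme stock also buffers. Repeat the pilot on this preparation, since some proteins are insoluble in acid however they are purified.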